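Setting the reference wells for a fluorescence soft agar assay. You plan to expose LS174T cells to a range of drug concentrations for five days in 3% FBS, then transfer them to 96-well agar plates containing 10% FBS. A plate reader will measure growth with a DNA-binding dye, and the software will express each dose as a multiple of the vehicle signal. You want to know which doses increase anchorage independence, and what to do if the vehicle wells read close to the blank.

A weak vehicle signal may come from the serum the cells had before harvest. LS174T cells grow in agar when taken from 10% FBS, but about five days in 3% can leave them growing poorly, even with 10% in both layers. Support for this is anecdotal, and the steps below test it directly. Raising the reader's gain won't correct it. Dividing by a depressed vehicle value inflates every fold change, so a dose that only preserves normal growth can look like a strong inducer.

1. Grow two sets of untreated cells for the treatment period, one in 3% FBS and one in 10%. This is the essential change. The 3% set remains the reference for drug effects in that medium, while the 10% set shows what the line can normally do.

2. Detach and wash the controls and all dose groups identically. Load 5,000 viable cells per well, and include cell-free agar blanks.

3. Inspect the wells under a microscope before adding dye. The untreated 10% cells should reliably form colonies within 10 to 20 days. If they fail too, check the cells and agar before interpreting any dose.

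4. Subtract the blank and compare the two untreated sets. Don't try to explain a shortfall by plating on plastic, because cells that do better there can do worse in agar.

5. If the sets show similar growth, normalize to the serum-matched vehicle as planned. That is adequate for this line and schedule.

6. If the 3% set is lower, keep both controls and repeat the dose series in 10% FBS, normalizing each series to its own vehicle.

In that last case, report the 3% series as the drug's effect in reduced serum. Flag a dose as raising anchorage independence above normal only when cells treated in 10% FBS outgrow untreated cells from 10% FBS.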